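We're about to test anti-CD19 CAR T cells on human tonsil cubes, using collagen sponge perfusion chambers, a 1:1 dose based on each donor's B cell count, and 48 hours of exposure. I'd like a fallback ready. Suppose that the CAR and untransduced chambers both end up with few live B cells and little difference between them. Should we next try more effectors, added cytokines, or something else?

A loss in both arms would point to something they share, and yours share days of fluid movement around cells that are built to migrate. When the apparatus itself drains away a population, a treatment aimed at that population has little left to show its effect on.

Tonsil lymphocytes leak out of a sponge sandwich, probably because nothing holds them tightly, and survival is poor. Your control would be losing the very B cells you need for comparison, so you could discard a working CAR as inactive. More effectors won't rescue that control, and cytokine supplements have shown no clear benefit.

Switch to 0.5% agarose, ideally from the first run. Cover four 3 mm cubes with 300 µL at 40 °C, let it set, and seat the gel between the adaptors with no sponges. Add 10 mL of medium and keep perfusing, 3 mL each way at 1 mL/min. Count cells in both the spent medium and the tissue to see how much you retain.

At 24 hours, add your original 1:1 dose straight to the medium. On paper the gel's pores should stop T cells, but in practice a small number reach the tissue and measurably deplete B cells. Leave the cubes embedded until harvest 48 hours later, then compare them with the untransduced arm.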